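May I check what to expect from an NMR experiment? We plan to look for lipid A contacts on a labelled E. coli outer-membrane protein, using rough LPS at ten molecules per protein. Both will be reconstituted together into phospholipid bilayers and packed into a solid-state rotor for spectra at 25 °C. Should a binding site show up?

A lipid missing its long hydrophilic chain raises the question of access. If it has to reach its partner through water, poor dispersal can leave a real site empty. For this reason, solution mapping of soluble transport proteins should start with smooth LPS, which the O-antigen helps to disperse.

Your partners, however, will share a bilayer. Lipid A is already in the phase where the protein sits, so its dispersal in water doesn't limit their meeting.

Keep the rough LPS and reconstitute as planned. Compare the spectra with those of matched LPS-free bilayers. If there is a specific site with resolved signals, expect changes that group together on the membrane-facing surface.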